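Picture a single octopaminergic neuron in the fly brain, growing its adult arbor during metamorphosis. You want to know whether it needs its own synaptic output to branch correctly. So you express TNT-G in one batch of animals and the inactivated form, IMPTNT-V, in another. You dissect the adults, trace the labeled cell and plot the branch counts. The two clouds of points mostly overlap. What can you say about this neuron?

You can say less than you might hope. You know how far apart those clouds are, but where would an undisturbed neuron sit? Both might have moved. IMPTNT-V can produce a small branching change of its own, and it may preserve a trace of activity.

So run the experiment with three batches, adding flies that have the same driver, reporter and background but neither construct. Now draw a number line. Mark their mean R, the inactivated mean I and the active mean T. Suppose I sits a third of the way from R to T. Your original comparison would see only two thirds of the journey.

That is why you report T − R, I − R and T − I, all with confidence intervals, separately for dendrites and terminals. Trust the control's neutrality only when the I − R interval leaves no room for an important shift.

Mind you, this warning rests on one kind of neuron, and a huge phenotype would show up anyway. For a subtle one, the third batch is how you find out.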